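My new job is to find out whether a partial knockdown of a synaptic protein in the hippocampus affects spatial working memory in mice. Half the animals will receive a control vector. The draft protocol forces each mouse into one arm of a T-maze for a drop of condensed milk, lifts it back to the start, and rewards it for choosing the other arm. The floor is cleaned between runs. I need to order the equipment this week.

A mildly impaired mouse could pass by remembering how the arm looked or felt, and cleaning only reduces odor. I will order a rotatable cross maze and block one arm. Alongside standard sessions, I will pretrain and test sessions where it turns unpredictably, 90° or 180° either way, between sample and choice. The start stays south, and the reward goes opposite the sample's room location, with delays matched. That makes all the arm cues unreliable. The evidence is limited and comes from rats, so I must confirm that control mice stay well above chance.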